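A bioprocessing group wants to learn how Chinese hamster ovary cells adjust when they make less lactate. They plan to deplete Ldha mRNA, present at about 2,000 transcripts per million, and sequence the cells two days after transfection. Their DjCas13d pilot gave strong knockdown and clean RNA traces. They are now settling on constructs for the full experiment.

Target binding switches Cas13d on, and active enzyme also cuts bystander RNAs. More target therefore means more bystander cutting. At Ldha's abundance, DjCas13d can shift hundreds of genes while rRNA looks intact, so clean traces cannot justify choosing it. Use hfCas13d, which usually gives similar depletion with far fewer changes.

Reports from different labs are mixed, and hamster cells need their own check. For each enzyme, co-express an untargeted fluorescent reporter and calculate targeting-guide signal divided by non-targeting-guide signal at 24 to 48 hours. Ratios reproducibly below one suggest bystander cutting.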